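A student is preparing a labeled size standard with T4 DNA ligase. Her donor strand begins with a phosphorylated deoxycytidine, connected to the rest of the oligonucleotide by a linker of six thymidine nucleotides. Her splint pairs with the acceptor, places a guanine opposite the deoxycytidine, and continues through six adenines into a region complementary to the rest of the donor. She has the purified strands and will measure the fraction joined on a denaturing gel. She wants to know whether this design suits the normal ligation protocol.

A ligated band appears only when the donor's phosphate can sit beside the acceptor's hydroxyl long enough for the enzyme to join them. Yield therefore depends on whether the connection behind the donor nucleotide lets it reach that position.

First, consider when it cannot. A flexible, non-nucleotide tether has no bases to pair with the splint. Its typical span is about 0.79 times its extended phosphate-to-phosphate length. For hexaethylene glycol, that is 0.79 × 24.5 Å, or about 19 Å.

Second, find the distance that the opposing bases impose if they stack. A run of n bases covers m = n + 1 helical steps. Each rises 3.3 Å, giving 3.3m along the axis. Each also turns 34.6° at a radius of 10 Å, giving a sideways chord of 20 sin(17.3° × m). These distances are perpendicular, so d = √[(3.3m)² + (20 sin(17.3° × m))²].

Third, compare the spans. Two bases give 18.6 Å and fit that tether. Six give about 29 Å and must loop out, which thymidines appear to do much more readily than adenines. This account is inferred from yields and geometry, but it explains why two thymidines are the sensible choice opposite hexaethylene glycol.

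Fourth, ask whether the student has any unpaired bases. Her linker consists of six thymidine nucleotides, and they pair with the six splint adenines. Both strands climb the same helix through the same seven steps, so their spans match automatically. Stacking helps hold her donor in place. She has an ordinary nicked duplex, and shortening the adenine run or changing it to thymidines would only disrupt it.

She should keep the design, anneal the donor with a slight excess of splint and acceptor, and ligate in standard buffer for the usual time. She can then calculate the fraction joined as the product signal divided by the total labeled donor signal in the lane.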